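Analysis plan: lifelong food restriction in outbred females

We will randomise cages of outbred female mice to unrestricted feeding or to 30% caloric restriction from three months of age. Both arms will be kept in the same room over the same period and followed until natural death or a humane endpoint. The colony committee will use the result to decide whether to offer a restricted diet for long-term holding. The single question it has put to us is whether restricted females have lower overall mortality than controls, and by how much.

The primary analysis will be a Cox model with diet as the predictor, time counted from randomisation, and standard errors clustered by cage. Mice removed for reasons unrelated to health will be censored on the day of removal. Kaplan–Meier curves will accompany the estimate to show how survival unfolds with age.

We considered whether the conclusion would have to wait for an independent cohort. That need arises when a survival benefit is divided into a change in Gompertz slope and a change in baseline hazard, in order to say whether aging slowed. In genetically diverse females, that division can differ sharply between cohorts housed and fed differently. The overall effect of early restriction, roughly a halving of hazard, can hold steady across those same cohorts.

The committee asks only about overall mortality, so its answer involves no such division. A ratio averaged over age, measured against concurrent controls, is the quantity it needs. We will run the one cohort as designed and give the committee the hazard ratio with its 95% confidence interval.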